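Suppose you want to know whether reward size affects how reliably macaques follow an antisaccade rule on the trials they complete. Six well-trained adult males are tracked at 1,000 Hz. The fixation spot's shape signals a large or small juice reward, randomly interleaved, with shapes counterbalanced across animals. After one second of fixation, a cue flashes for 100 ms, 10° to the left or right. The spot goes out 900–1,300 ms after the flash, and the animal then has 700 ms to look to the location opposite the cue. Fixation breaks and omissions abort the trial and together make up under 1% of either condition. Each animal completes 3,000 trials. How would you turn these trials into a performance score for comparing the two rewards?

Follow one trial through and ask where a failure would appear. The cue flashes, and the monkey must hold still for about a second. A reflexive glance at the flash therefore counts as a fixation break. After the spot goes out, he can look opposite the cue, look somewhere wrong or fail to respond.

If aborts were common, scoring only completed trials could mislead, because one reward might remove more of the poorly attended trials. Here they make up under 1% of either condition, so they could shift the comparison by about one percentage point at most. Completed trials are also what you asked about.

Now consider the delay. With none, the pull of the flash would race against the rule, and a large reward could increase errors simply by hurrying the animal. With many seconds, forgetting could dominate. At 900 to 1,300 ms, the initial pull should have faded while memory remains good, so I see little reason to adjust accuracy for speed. The score will describe following a remembered instruction more than suppressing a reflex.

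The deadline deserves similar thought. At 200 ms it would cut off slow, correct responses, but 700 ms is generous, as the rare omissions confirm. Folding latency into the score would only mix eagerness with reliability. Interleaving spreads satiety across both rewards, and counterbalancing handles shape preferences.

Well-trained animals may be near ceiling, leaving little room for improvement. Still, with about 1,500 trials per reward and accuracy around 95%, each animal's difference would have a standard error near 0.8 percentage points, so a change of a few points should show.

I would use the simple proportion of completed trials on which the first saccade after the spot disappears lands in a predefined window opposite the cue, counting corrected mistakes as errors. Calculate large minus small reward for each monkey, then report all six differences and their mean, with a confidence interval based on six animals. I am confident this score fits your question, whichever way the effect falls.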